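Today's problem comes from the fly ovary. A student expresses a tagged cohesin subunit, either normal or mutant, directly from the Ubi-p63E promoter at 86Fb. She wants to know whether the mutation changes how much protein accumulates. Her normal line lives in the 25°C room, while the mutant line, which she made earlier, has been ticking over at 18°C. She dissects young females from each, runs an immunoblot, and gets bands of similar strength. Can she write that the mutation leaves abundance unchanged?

She must first rear both lines at one temperature, with the same number of transgene copies, and blot them again. Nothing else she does will matter as much.

You may object that the promoter is constitutive, so cooling should slow production and destruction alike. If you have used GAL4/UAS, you may even predict less protein in the cold. Yet proteins driven directly by Ubi-p63E can be more plentiful at 18°C than at 25°C. Her mutant might accumulate poorly, with cool rearing making up the shortfall.

I say "might" because the evidence is narrow. The rise is known for MSL1 and MSL2 expressed together at 86Fb, and neither its size nor its mechanism is settled. It tells us nothing about other promoters, and cohesin needs its own test.

Here is that test. She splits one genotype between the two temperatures and collects ovaries at matching stages. She probes for the subunit and its partners, using antibodies that also detect the native proteins, and includes wild-type ovaries to see whether she is already overexpressing. A twofold dilution series lets her estimate the difference. She divides each signal by its loading control, then divides the 18°C value by the 25°C value. Call that R. She repeats this with independent rearings and puts a confidence interval around the mean of log R. An interval wholly above zero supports an increase. If R sits close to one, this effect probably did not distort her first blot.

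Should she want the cause, she can measure transgene RNA and try an unrelated reporter with the same promoter and site. If she ever adds a partner transgene, she should blot with and without it, since a stabilizing partner may contribute to the rise. And before she connects these blots to a fertility test, she confirms that result at the same temperature too.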